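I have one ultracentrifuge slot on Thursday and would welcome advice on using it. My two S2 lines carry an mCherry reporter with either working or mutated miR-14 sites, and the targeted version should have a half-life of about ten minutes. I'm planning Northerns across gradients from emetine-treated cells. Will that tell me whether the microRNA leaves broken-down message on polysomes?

It could give you a misleading blank. Fragments from this kind of S2 reporter can be barely detectable unless transcription is briefly halted ahead of emetine.

Twenty minutes before harvest, add actinomycin D to 5 µg/mL. One half-life later, at ten minutes, add emetine to 100 µg/mL. Hybridize with 5′ and 3′ mCherry probes separately, and look for 3′-only fragments that are much scarcer in the mutant. Some may arise during the emetine incubation, and how many is an open question. The timing is workable rather than optimized, so use it for both lines on Thursday.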